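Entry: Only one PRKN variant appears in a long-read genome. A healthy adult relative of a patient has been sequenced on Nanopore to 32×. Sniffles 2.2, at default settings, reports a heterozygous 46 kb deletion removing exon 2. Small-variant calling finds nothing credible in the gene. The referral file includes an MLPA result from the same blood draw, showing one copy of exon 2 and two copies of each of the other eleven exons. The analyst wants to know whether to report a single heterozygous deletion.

Report the single heterozygous deletion. Nothing here needs repair.

A lone call is unsafe when the caller is the only evidence about the rest of the gene. For events over 50 kb, Sniffles 2.2 filters on central depth divided by flanking depth. A heterozygous deletion gives about 0.5, close to the default ceiling of about 0.66, so uneven coverage can remove a real deletion on the other allele. Large gains can go uncalled too. In that situation, the genotype stays undetermined until depth has been plotted and relaxed calls have been examined.

In this case, MLPA has already measured every exon independently of the caller. A second deletion would have lowered the dosage of another exon or taken exon 2 to zero copies. A gain involving other exons would have raised their dosage. The file shows neither, and the one loss it does show is explained by the sequencing call.

Finish the report in the usual way.

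1. Confirm that the sample identifiers agree and that the MLPA controls passed, as for any result being signed out.
2. Open the alignments at both ends of the deletion, and take the exact breakpoints from reads crossing the junction.
3. Annotate the interval against the reporting transcript, recording the genome build and the loss of exon 2.
4. Record that the remaining exons have normal dosage and that small-variant calling found no credible second variant. With only one variant, there is no pair to phase.
5. Issue the result as a heterozygous exon 2 deletion, consistent with carrier status. Include the standard assay limitations, among them that dosage testing cannot reveal balanced rearrangements.

There is no reason to hold this report for realignment or optical mapping in search of a missing exon deletion or gain.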